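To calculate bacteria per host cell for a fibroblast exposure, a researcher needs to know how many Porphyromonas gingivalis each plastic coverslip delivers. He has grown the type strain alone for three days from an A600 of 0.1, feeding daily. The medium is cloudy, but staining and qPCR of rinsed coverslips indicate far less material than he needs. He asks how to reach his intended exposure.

Exposure equals bacteria retained after rinsing divided by fibroblast number. Retained bacteria equal the final population times the fraction firmly attached. Tripling the inoculum need not raise either factor: growth levels off, and heavy seeding can reduce P. gingivalis biofilm formation. That decline is thinly documented and cannot be calculated.

He should therefore go lower first, to 0.01, which establishes despite feeding. Dilution conserves cells, so stock volume = 0.01 × final volume ÷ stock A600. He should check densities spanning 0.003 to 0.3 by staining after rinsing, then estimate exposure by qPCR, which also counts dead cells and extracellular DNA.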